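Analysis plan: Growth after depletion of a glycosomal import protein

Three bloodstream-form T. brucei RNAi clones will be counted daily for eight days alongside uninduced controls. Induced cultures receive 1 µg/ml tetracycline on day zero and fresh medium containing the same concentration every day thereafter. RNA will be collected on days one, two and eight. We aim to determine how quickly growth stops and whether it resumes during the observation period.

The standard dose will be retained. Excess inducer matters when recovery is measured after its removal, because carryover could extend silencing. That design calls for doxycycline titrated to the lowest fully arresting concentration, starting near 300 pg/ml. Here tetracycline is replenished throughout and sustained silencing is intended, so a minimum dose offers no benefit.

Cumulative growth will be calculated as measured density multiplied by the product of all preceding dilution factors, then plotted on a logarithmic axis. For each interval, growth rate will be ln(N2/N1) divided by elapsed time, where N1 and N2 are successive cumulative values. Each clone will be compared with its own uninduced control and shown separately. We will report the first interval in which growth ceases and any later sustained increase.

Target mRNA will be normalised to a stable reference transcript and expressed relative to the control. Late growth accompanied by returning mRNA will be interpreted as probable escape from RNAi. Growth despite continued suppression will prompt a check for residual protein or adaptation.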